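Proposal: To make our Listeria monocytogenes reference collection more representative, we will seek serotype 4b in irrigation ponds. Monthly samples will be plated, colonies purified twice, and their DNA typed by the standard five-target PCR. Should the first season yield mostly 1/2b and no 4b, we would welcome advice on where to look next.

Review: Inhibitors in pond water are no concern, since the template comes from purified colonies. I am more interested in the use of an identification rule among populations it was never tested on. Unexamined types can satisfy such a rule and swell the wrong category. A dye selective for folded RNA in human cells, for instance, also lights up DNA in malaria parasites. Here unfamiliar pond strains could swell the 1/2b category, and the applicants might shelve the very isolates they want.

They should look next in their own freezer. The "1/2b" pattern, prs plus LMOf2365_2059 alone, also comes from a 4b clone, ST782, lacking LMOf2365_1900, and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water, and repeating the PCR cannot expose them. Before sampling further, sequence these isolates and cluster their core genomes with references of known serotype, or use full O and H serology.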